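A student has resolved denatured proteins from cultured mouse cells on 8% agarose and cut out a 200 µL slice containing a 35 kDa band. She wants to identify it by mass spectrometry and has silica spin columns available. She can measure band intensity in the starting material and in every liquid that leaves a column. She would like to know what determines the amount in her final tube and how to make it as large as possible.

Start by accounting for all the protein:

Eluted = input − flow-through − rinse loss − protein retained.

Equivalently, recovery = b × w × e, where b is the fraction that binds, w is the fraction of that surviving the rinse, and e is the fraction then released. An empty flow-through establishes only that b is high. With a routine copied from DNA extraction, e appears to be the smallest factor, so better binding alone achieves little.

To raise e, consider what precedes loading. Melting heats unfolded protein, which may oxidize into crosslinked aggregates that resist release. Prevention would then have to begin before heating. Accordingly, about 1% fresh thiol at that stage substantially improves recovery without changing flow-through losses, whereas even 2% DTT confined to the eluent is insufficient.

To keep b high, use final concentrations of 5 M NaI and 1 M NaCl. One gel volume, ten volumes of 7.5 M NaI and four of 3.75 M NaCl supply these, diluting the agarose fifteenfold. It should stay at or below 0.8%. Mild acidity modestly helps proteins under about 25 kDa bind.

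To protect w, avoid water and 70% ethanol, which remove bound protein.

Her procedure follows from these requirements:

1. Combine the slice with 2 mL of the NaI stock and 0.8 mL of the NaCl stock, giving about 0.53% agarose.
2. Dissolve 30 mg of DTT in the mixture and set the pH slightly below 5.
3. Heat just long enough to dissolve the gel, then load in successive spins.
4. Rinse with absolute ethanol.
5. Elute with 0.1% SDS in 20 mM Tris, pH 8, and remove the detergent before mass spectrometry.

The chemistry is inferred, and the size of the gain is uncertain. She can estimate each factor by processing known loads with and without DTT, then quantifying equal proportions of input, desalted flow-through, rinse and eluate against an input dilution series on SDS-PAGE.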